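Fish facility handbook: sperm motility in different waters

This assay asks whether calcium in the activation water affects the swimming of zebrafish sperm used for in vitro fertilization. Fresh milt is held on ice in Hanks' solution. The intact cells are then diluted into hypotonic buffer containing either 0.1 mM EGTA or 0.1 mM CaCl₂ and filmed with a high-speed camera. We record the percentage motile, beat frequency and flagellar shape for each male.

Most people would simply use the standard activation procedure and compare the two waters, and that is correct here. Calcium comparisons need extra preparation when zebrafish sperm are demembranated and powered by added ATP, because a level that works in EGTA can leave them motionless in calcium. These cells keep their membranes and supply their own ATP, so there is no bath concentration to titrate.

1. Split each male's milt between the two treatments, because sperm quality differs among fish.
2. Match osmolality, pH and temperature, since each can alter motility independently of calcium.
3. Activate one aliquot at a time and film after a fixed, short delay, because swimming declines quickly.
4. Use several hundred frames per second or more, since intact flagella beat much faster than reactivated ones.
5. Alternate which treatment goes first, so that storage time favors neither.
6. Score percentage motile separately from frequency and shape, because they can change independently. Compare treatments within males, and read a consistent difference as an effect of the activation water.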